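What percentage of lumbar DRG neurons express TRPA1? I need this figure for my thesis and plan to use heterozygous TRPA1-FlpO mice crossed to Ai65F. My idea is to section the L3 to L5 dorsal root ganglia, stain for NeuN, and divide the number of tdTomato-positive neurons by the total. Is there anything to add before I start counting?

Measure TRPA1 independently in both red and dark neurons, and take your percentage from that measurement. Use Trpa1 in situ hybridization on your sections, or image calcium responses to 100 µM allyl isothiocyanate (AITC), preferably in intact ganglia.

Your planned ratio would come out far too low. In DRG cultures from this cross, expect only about one responder in seven to be red. Responders are similarly common in intact DRG, which argues against blaming dissociation. Red neurons are mostly genuine, with eight or nine in ten responding, so checking only those would falsely reassure you. So would the cross's good performance in intact vagal ganglia.

For each mouse, calculate the fraction of red neurons that test positive and the fraction of positive neurons that are red. Set the red threshold using Flp-free Ai65F tissue with matched copy number and imaging settings.

The FLTG reporter also labels DRG sparsely. Insufficient Flp might explain this, but whether a homozygous driver helps is unknown. Report assay-positive neurons divided by all neurons tested, and list the tdTomato percentage separately as reporter labeling.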